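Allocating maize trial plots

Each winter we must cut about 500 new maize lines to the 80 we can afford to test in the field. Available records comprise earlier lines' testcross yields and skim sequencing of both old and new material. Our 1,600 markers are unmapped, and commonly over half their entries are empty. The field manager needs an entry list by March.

1. Admit markers with call rates down to about 30%. The entry list rests on predicted yield, and patchy markers still inform it.
2. Pool old and new genotypes, withholding yields, so relatives inform one another without leaking phenotypes.
3. Prepare a mean-filled table. From a copy, re-estimate each marker's empty cells from the other markers with 100 random forest regression trees, fullest markers first. Do not round, because fractions carry information.
4. Cycle up to ten times. If sum((new − old)²)/sum(new²) goes up, stop and restore the prior cycle, as the estimates have stopped settling.
5. Never discard the forest table because median R² on hidden calls is almost zero. Its edge in prediction is usually greatest when data are sparsest and recovery worst, possibly because tiny kinship signals combine across loci.
6. Cross-validate yield with GBLUP on both tables, using the same repeated partitions. This tests what selection depends on and reveals whether forests help at all. Check within heterotic groups, whose differences can flatter accuracy.
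7. Pick the 80 entries from the better table's predictions.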